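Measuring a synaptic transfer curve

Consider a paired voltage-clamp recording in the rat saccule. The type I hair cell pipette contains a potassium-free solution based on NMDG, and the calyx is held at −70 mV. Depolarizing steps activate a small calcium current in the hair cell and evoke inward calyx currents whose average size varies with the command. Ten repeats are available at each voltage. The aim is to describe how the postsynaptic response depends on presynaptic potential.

Begin by considering what the stimulating electrode contains. When it holds a high concentration of K+, loss of the seal allows depolarizing commands to deliver that ion straight to the calyx. The resulting current follows the stimulus closely enough to pass for transmission. The solution in this example has no potassium to deliver, so that particular artifact cannot occur, and the standard analysis applies.

Use the normal quality criteria of stable holding current and access resistance in both cells. Correct the command voltages for the liquid junction potential and series resistance. Zero each calyx trace on the interval before the step, then integrate the current over a fixed window to obtain charge. Average the ten values at each voltage and plot the means, with their variability, against corrected hair cell potential. Plotting calcium current alongside them helps relate the response to calcium entry.

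State the internal solution when presenting the curve. Replacing potassium removes most of the hair cell's normal K+ efflux into the cleft, so the result describes transfer under that condition.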